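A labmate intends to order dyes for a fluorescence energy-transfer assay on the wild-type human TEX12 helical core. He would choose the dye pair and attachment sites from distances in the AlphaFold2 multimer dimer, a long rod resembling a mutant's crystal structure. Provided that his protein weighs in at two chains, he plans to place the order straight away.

The order should wait, because that rod is up to twice as long as the wild-type TEX12 core dimer in solution. Neither a correct mass nor another sequence's crystal validates his distances. He should collect size-exclusion-coupled small-angle X-ray scattering on his own construct, taking length from the distance distribution's endpoint and thickness from the cross-sectional radius (about 8–9 Å for two helices, 10–14 Å for four). Folded-back chains are the likeliest reason for the compact shape, so he should fit such models to the curve and choose dyes covering the distances they allow.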